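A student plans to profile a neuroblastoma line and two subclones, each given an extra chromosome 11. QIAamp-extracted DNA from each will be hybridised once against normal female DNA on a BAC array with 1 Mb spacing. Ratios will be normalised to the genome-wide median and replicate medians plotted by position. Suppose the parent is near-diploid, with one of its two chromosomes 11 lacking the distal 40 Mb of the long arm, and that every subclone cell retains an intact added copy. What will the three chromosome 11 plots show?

At 1 Mb spacing, a 40 Mb deletion spans roughly 40 consecutive BAC clones. One low clone could be noise or a poor probe, but dozens of neighbours shifting together could not plausibly be, so a single hybridisation per line should show this deletion clearly. Chromosome 11 is also too small a share of the genome to move the median appreciably, so a ratio of 1 represents two copies in all three samples.

The parent's plot will sit at a ratio of 1 (log2 of 0) along the short arm and proximal long arm, then drop to about 0.5 (log2 of −1) across the distal 40 Mb.

The two subclones will look alike. Each has three copies of most of chromosome 11, giving a ratio of about 1.5 (log2 of +0.58), and two copies of the distal segment, giving a ratio of 1.

Measured shifts will probably be somewhat compressed, but all three plots will step down at the same breakpoint. In the subclones, the distal segment's return to baseline shows that the added chromosome has restored its normal dosage.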